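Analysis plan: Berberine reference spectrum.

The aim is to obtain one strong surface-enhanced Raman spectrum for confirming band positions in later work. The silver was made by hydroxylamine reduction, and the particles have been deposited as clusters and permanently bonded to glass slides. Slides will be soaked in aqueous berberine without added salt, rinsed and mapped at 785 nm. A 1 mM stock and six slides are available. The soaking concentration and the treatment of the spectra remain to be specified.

We will soak the slides in 20 µM berberine, following the usual practice of loading the surface generously. Such a dose can lose severalfold in signal when berberine itself aggregates a free silver colloid, where the response peaks near 1 µM. These clusters are already formed and bonded to glass, so berberine cannot control their aggregation, and signal should rise with coverage and level off. No search for an aggregation optimum is needed. We will use equal soaking times, subtract baselines, average the maps and check the bands against a water-soaked blank.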